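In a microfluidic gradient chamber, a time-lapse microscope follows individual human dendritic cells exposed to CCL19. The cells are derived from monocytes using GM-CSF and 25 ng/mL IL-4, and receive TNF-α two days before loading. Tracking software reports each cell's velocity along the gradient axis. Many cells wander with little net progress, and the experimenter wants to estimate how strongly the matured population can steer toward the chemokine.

Begin with a simple model. Suppose a fraction f of the cells has enough CCR7 to respond, and these advance at an average directed velocity u. If b is the drift without chemokine, the population's mean velocity along the axis is

m = b + f × u.

The signal, m − b, therefore depends on the receptor expression established before loading. IL-4 present during TNF-α maturation cuts surface CCR7 to roughly a half or a third, so it should reduce f, u or both. Tracking more cells only measures that weakened response more precisely.

Next, consider how much IL-4 must go. Even 1 ng/mL inhibits over two days, so aim far below that. With starting concentration C₀, residual liquid r after each spin, n washes of total volume W, and final culture volume V, ideal mixing gives

C = C₀ × (r/W)ⁿ × (r/V).

Take the nominal 25 ng/mL as C₀. Replacing half the medium would leave 12.5 ng/mL. Pelleting once, with r = 0.2 mL and V = 2 mL, leaves 2.5 ng/mL. Adding two 10 mL washes leaves about 0.001 ng/mL. Because suppression begins within eight hours, these washes belong before stimulation.

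The procedure follows from this.

1. Gather the immature cells, including those in suspension, and centrifuge them.
2. Wash two or three times in 10 mL of cytokine-free RPMI.
3. Mature for 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, omitting IL-4.
4. Stain an aliquot for CCR7, CD25 and CD83, since CD83 alone cannot indicate f.
5. Record each preparation with and without chemokine, and calculate its own m − b.

The underlying evidence is one laboratory's staining and filter assays, so the gain in a chamber is uncertain. Measure it by returning IL-4 to half of each donor's washed cells during maturation.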